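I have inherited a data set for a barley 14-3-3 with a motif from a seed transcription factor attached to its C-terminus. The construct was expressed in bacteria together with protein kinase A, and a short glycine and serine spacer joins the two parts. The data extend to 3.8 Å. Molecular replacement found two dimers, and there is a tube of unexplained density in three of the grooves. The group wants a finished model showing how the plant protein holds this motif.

I could paste in a mammalian peptide, but this map would barely object if I had the wrong residues. The spacer's last serine sits just ahead of the motif's arginines. The kinase can apparently phosphorylate such a serine, and that stretch, lying backwards, would imitate the proper site. Evidence for this is slim, so the motif remains my first guess.

I need to count from something certain. In peptide-free maps, I'll locate the conserved C-terminal tryptophan of each nearby subunit, symmetry mates included. A residue n positions later reaches about 3.5 × n Å at most, between alpha carbons. A long gap could eliminate the spacer serine, but a short one decides nothing, because tethers loop.

The connecting density matters most. How many residues fit, and which end of the groove do they enter? A continuous path about five residues short would implicate the spacer. I'll build each feasible candidate both ways in each groove, refine identically, and compare omit density and geometry.

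If they tie, I'll model backbone and phosphate and report the ambiguity. Remaking the spacer without serine or threonine would test the assignment.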